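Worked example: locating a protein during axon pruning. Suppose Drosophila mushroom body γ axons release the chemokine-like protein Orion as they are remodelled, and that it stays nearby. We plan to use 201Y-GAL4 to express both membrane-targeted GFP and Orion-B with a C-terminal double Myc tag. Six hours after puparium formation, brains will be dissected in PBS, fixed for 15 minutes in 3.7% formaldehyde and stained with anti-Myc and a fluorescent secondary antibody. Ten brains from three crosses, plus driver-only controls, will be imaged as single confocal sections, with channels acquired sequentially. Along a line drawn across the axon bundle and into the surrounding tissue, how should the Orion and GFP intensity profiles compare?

Membrane-targeted GFP stays with the axons and marks the bundle's edge, whereas released Orion can move beyond it. Could Myc staining create outside signal by itself? The short epitope has no secretion signal, so it will not export a protein, and nonspecific antibody binding would also appear in driver-only brains. Sequential acquisition and single sections limit bleed-through and out-of-focus light. Signal above the control can therefore be read as Orion.

GFP should be high across the bundle and drop sharply at its edges. Orion should overlap it but give a broader profile, remaining elevated just outside the axons, where GFP has reached background, and fading farther into the tissue.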